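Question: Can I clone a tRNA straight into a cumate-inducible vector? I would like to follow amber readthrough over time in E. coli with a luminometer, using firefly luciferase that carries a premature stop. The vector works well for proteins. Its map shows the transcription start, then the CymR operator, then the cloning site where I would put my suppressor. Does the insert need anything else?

Best answer: Most people would paste in the tRNA and let RNase P trim it. However, your operator gets transcribed, and that 5′ extension can eliminate suppression, leaving luminescence at background even with cumate.

Order the insert as a hammerhead ribozyme fused seamlessly to the mature tRNA, followed by a processable trailer and terminator. Pair the hammerhead's 5′ arm with the tRNA's first several bases, placing cleavage directly before nucleotide one. Precedent is limited, so check against a ribozyme-free insert, with and without cumate. Borrowing a native leader is still untested.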